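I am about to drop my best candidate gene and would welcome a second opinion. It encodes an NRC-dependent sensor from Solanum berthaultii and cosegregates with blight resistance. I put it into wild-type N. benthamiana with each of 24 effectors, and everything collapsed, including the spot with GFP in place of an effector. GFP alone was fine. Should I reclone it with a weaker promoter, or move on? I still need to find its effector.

Keep the candidate. A genuine resistance protein can behave this way because it activates N. benthamiana's NRC helpers with no effector present, and a weaker promoter may leave you with the same dead leaves.

Infiltrate the sensor by itself into nrc2/3/4 plants alongside wild type. Survival of just the knockout points to the resident helpers. In that case, stay in the knockout, because adding a better helper to wild type removes nothing.

Clone the S. berthaultii NRCs under 35S and try each with and without your sensor, beginning with NRC2 if your sensor uses it. Reject any that kill, as even a donor helper can. Check that your choice works with a known compatible sensor and effector, and keep that mixture as your positive control.

Now repeat your screen with sensor, helper and one effector per spot, starting at OD600 0.2 and reading at three days. Your GFP spot should stay green. Hits should disappear when you substitute an unrelated sensor. You will still need to infect stable transformants to establish resistance.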